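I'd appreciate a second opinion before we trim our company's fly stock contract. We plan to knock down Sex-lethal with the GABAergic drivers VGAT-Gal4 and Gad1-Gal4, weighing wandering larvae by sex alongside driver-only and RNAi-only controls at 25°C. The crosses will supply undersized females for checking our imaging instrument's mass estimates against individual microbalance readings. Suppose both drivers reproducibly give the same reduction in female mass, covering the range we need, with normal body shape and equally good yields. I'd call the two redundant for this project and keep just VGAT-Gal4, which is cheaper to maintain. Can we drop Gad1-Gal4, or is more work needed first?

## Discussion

The first thing I wonder is whether the females could be small for some reason other than Sex-lethal loss in GABAergic neurons. An insertion effect or leaky hairpin should show up in your driver-only and RNAi-only controls, and weighing by sex will reveal whether males shrink too. Expression outside the intended neurons, or an off-target effect of the shared hairpin, remains possible, so matching weights wouldn't prove that the drivers act through the same cells. That matters for a claim about mechanism, but you are comparing each larva's image with its own balance reading, which is valid whatever made it small.

Could the two crosses differ in a way that weighing misses but the instrument cares about? Altered proportions would be the main concern for an image-based estimate, and you've specified normal shape in both. Fat or water content might differ, but plausible changes would shift overall density only slightly, and any resulting bias in the larvae you keep would appear against the microbalance. Nothing here suggests that Gad1-Gal4 would provide a usefully different test of the instrument.

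That leaves supply. The reduction is reproducible, covers your range and comes with equally good yields, so the second driver adds no sizes or throughput that you lack. It would offer some insurance against losing a stock, but so does routine duplicate maintenance of the cheaper one.

Given those results, I'm confident the two are redundant for this project. You can drop Gad1-Gal4 and keep VGAT-Gal4 without further experiments.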